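A soil analyst naturally assumes that a well-rinsed sample gives a better measurement. However, washing the separating salt out of a soil's heavy mineral fraction also carries off organic carbon. The minerals then appear to store less than they do, by an amount that varies among soils.

A cell biologist likewise expects organoids to stay in the gel where the cells were seeded. In cultures of one adrenal tumour they develop outside it, so collecting just the gel misses them. Both workers treat the portion they kept as though it held everything of interest.

**Exercise**

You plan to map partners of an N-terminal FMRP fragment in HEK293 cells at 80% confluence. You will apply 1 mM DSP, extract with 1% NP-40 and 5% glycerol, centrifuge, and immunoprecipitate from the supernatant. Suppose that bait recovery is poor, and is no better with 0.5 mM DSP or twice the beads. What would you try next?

**Solution**

All three attempts keep one fraction and ignore another, so none can detect target lost at that division. The pellet is the counterpart of the rinse water and the area outside the gel. It takes the bait, probably as crosslinked RNA-protein networks. Because halving the dose changes nothing, you might wrongly acquit DSP and blame delivery of the fragment.

In fact, both doses render this bait mostly insoluble. Its soluble window is 1–10 µM, some hundredfold below convention, a figure that no analogy supplies.

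Move to about 10 µM for 30 minutes at room temperature, testing 0, 0.5, 1, 5, 25, 50 and 100 µM alongside. On reducing blots of equal cell equivalents, divide pellet signal by soluble signal for the fragment and endogenous FMRP. Select the highest dose before either ratio climbs clearly above its value at zero.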